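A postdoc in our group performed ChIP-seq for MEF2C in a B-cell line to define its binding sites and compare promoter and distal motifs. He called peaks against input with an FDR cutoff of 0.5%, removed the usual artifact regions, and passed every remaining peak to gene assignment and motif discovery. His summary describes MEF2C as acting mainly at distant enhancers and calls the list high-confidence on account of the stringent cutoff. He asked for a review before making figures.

The cutoff cannot support that confidence. Lists this stringent may still have a quarter or more of their peaks outside open chromatin, and for a factor that occupies accessible DNA, few of those are likely to be confirmed. Because they are predominantly distal, they could account for part of his enhancer conclusion and dilute the distal motifs.

He should obtain DNase-sensitive regions for the line, or for primary B cells if it has no map. He should then trim each peak to its most enriched 250 bp and set aside any that lacks a direct overlap. After recording promoter and distal losses, he can redo the target assignment and both motif searches.

The filter sacrifices some real sites and has not been widely validated, and deep, reproducible data may gain less from it. To check, he should run qPCR on two new ChIPs, sampling about a dozen random sites each from the retained set, the discarded set, and peak-free open regions. Only the retained set should regularly reach twofold over the mean of two negative control regions after input normalization.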